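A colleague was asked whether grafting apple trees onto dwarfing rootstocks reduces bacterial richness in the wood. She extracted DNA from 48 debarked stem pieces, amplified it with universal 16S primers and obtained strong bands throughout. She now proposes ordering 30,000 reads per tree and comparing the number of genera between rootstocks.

Hold the order, because chloroplasts and mitochondria could consume most of those reads, leaving richness badly undercounted. First sequence a few extracts using chloroplast-discriminating 799F/1193R, with the longer mitochondrial band removed. This can virtually clear host reads from wood, but success varies among labs and tissues, so measure what remains.

Should apple still dominate, include 3′ C3-spacer oligos in the first PCR to block the offending organelles' rRNA genes. They must match apple exactly and bacteria poorly. Let the pilot decide whether one organelle or both need blocking, and verify the improvement before comparing rootstocks.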